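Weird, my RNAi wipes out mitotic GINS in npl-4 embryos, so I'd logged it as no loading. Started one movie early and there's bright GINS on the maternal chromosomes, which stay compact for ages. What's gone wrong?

Probably nothing has gone wrong with the experiment, but "no loading" needs changing. Your early movie suggests that helicases assemble but fail to activate properly. DNA unwinding promotes rapid chromosome decondensation after meiosis, so inactive CMG can leave bright GINS on compact maternal chromatin. A later block affecting priming, RPA, polymerase function or nucleotide supply can look similar.

The mitotic result fits an activation defect. Depleting NPL-4 preserves helicases that have finished replication and would normally be unloaded. If few forks start, that pool doesn't build up. Inactive helicases may also be less stable on chromatin, though that is unproven. A blank mitosis therefore can't tell you whether GINS ever loaded.

There are two other explanations worth checking. Your RNAi may be diluting the npl-4 RNAi, allowing normal unloading, although that alone wouldn't explain the compact chromosomes. Compare with npl-4 equally diluted with control bacteria, and put both fragments in one plasmid if the signal drops. Alternatively, the early phenotype may come from npl-4 depletion itself or delayed meiotic exit, so check whether the second polar body and pronuclei form on time.

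The quickest test is to film your RNAi alone from anaphase II, alongside empty vector, npl-4 alone and rnr-1 or div-1 as a synthesis defect reference. If available, add the viable mcm-10 deletion for delayed activation. Collect five to ten embryos each, uncompressed in osmotically supportive medium, with a frame every 10 to 15 seconds. Measure total chromosomal GINS as well as chromatin area, because compaction alone makes the same amount look brighter. Look at the paternal chromatin too, which should share a replication defect.

If the phenotype repeats, check that CDC-45 persists too, and co-deplete CDT-1 or CDC-45, which should abolish the early signal if it represents real CMG. Reduced EdU incorporation in permeabilised embryos would then confirm poor synthesis. To find which step fails, image RPA: foci should be scarce with a strong activation block, because little DNA is unwound, but prominent when forks stall, as with rnr-1 RNAi.

For now, log it as "GINS recruited, decondensation delayed, possible activation defect, elongation defect not excluded", and take early movies of your other "no loading" hits, as some may belong in the same class.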